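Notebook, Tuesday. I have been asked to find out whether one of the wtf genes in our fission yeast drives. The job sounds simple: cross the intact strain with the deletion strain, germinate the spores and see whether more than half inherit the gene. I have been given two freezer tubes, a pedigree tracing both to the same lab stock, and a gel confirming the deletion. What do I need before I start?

That pedigree doesn't tell me their other wtf genes still match. In any earlier cross, gene conversion could have copied part of the driver into a paralog and made an antidote. I could then see 50% transmission and wrongly call the gene inactive. Nobody knows how often this happens, so I'll check. Before mating, I'll sequence the closest paralogs end to end from both tubes, antidote-only ones first, using unique flanking primers. If I find driver-derived sequence, I'll switch stocks or delete that locus in both parents, then compare crosses with and without it.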